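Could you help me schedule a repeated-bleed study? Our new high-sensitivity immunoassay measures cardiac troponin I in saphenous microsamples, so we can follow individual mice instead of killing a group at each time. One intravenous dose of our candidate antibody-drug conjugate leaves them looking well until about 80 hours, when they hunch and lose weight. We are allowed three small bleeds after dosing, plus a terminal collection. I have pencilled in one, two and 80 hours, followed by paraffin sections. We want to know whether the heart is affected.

Pairing peak exposure with the first signs is the customary schedule, but it can leave the whole troponin rise unsampled. Damage may take hours to start, and leakage can end before illness appears. A mouse can have high troponin while looking well and normal troponin once sick, with its heart still damaged. A more sensitive assay cannot recover protein that has already been cleared.

1. Put two bleeds at about 24 and 48 hours. This change matters most. Laboratories differ on whether troponin falls after 36 hours or is still clearly raised at 48, so you need both. Bring the first forward if signs ever begin near one day.
2. Use the third bleed at 6–8 hours, when release may be starting. Sample at one to three hours only if the mechanism or immediate signs suggest rapid injury.
3. Take the terminal sample at illness, within your humane endpoints. A normal value then cannot exclude injury.
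4. Bleed vehicle controls from the same site, at the same times and in the same volumes, since handling and blood loss can affect readings.
5. If volume permits, look for agreement with heart-type fatty acid binding protein and myoglobin. Trust troponin most, because the others also come from skeletal muscle.
6. At necropsy, fix some ventricle in glutaraldehyde for electron microscopy. Paraffin sections can look normal despite injury, so they are no backup for mistimed bleeds. Neither clean sections nor a normal echocardiogram should overrule raised troponin.
7. Report any negative as applying only to the hours sampled.

These timings come from limited work on one protein agent and may not suit your conjugate. Check them, if you can, with staggered cohorts covering 2, 6, 12, 24, 36, 48 and 72 hours. Then keep the earliest clear rise and a later time that remains elevated.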